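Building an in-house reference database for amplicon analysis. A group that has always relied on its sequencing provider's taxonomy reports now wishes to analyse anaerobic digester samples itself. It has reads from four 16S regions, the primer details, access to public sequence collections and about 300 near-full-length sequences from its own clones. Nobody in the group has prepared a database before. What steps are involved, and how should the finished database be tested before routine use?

Start with SILVA NR99 or, better for digesters, MiDAS. Trim vector and poor ends from the clones, remove chimeras, name them under the same taxonomy and merge them in.

Extract each region using its primers in QIIME 2, allowing about two mismatches and checking methanogen coverage. Filter and dereplicate with RESCRIPt, giving identical sequences their lowest common taxon, then train one naive Bayes classifier per region.

Test with clones withheld from training, a sequenced mock community containing archaea, and several previously reported samples. Start at 0.7 confidence, raising it if wrong names appear. Compare incorrect and unassigned calls against the unmodified public database, keeping that if yours performs worse. Disagreements with the provider may simply be renamed taxa. Finally, freeze the version and save the scripts and tests for updates.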